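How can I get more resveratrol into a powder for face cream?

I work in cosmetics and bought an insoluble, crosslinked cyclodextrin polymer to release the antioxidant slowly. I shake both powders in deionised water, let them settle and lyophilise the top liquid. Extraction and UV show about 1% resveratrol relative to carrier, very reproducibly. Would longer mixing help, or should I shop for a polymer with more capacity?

Before buying anything, try loading from absolute ethanol and keeping the filtered solid. That can be worth about an order of magnitude.

Water does push resveratrol towards cyclodextrin cavities, but it dissolves hardly any, and crystals cannot diffuse into a polymer. Ethanol gives weaker binding while offering vastly more dissolved material, which can probably lodge between the crosslinks too. Also, your carrier is insoluble, so whatever settles takes its cargo with it and never reaches your freeze-dryer.

First wet a little polymer with ethanol. It must remain a filterable solid. Carbonate networks are a sensible choice, while pyromellitic ester types can turn gummy. If yours does, change the polymer or find another volatile solvent that fully dissolves your active.

For a 20 mL batch, dissolve 200 mg of resveratrol completely and add 100 mg of polymer. Wrap the closed flask in foil and stir for 48 hours at room temperature. Collect the powder on a filter and give it about three days at 25 °C to dry. Around 90% of your resveratrol will still be in the liquid. Set up matching flasks with water and 50% ethanol, and collect their solids identically.

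To measure uptake, sonicate 20 mg of powder in 10 mL of ethyl acetate for an hour, stir overnight and read the UV absorbance against standards. Report 100 × resveratrol mass / carrier mass, naming the denominator, because dividing by total powder gives a smaller number.

That assay also counts material dried on the outside. Compare your product with a dry blend of the same composition. You want crystal-free electron micrographs, infrared bands that move or disappear, broader resveratrol signals in solid-state NMR and release with no early spike.

This approach has little testing across compounds, and the explanation is unproven, so let your three flasks decide.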